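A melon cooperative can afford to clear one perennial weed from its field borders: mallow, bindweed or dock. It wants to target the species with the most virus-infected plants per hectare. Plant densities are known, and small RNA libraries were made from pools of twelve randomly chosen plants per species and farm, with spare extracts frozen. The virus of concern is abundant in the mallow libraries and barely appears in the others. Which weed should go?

The ranking depends on density × prevalence, so consider whether reads can supply prevalence.

Suppose k of n equally contributing plants are infected, averaging y viral reads per million. A library of D million reads has this expectation:

viral reads ≈ D × (k/n) × y.

Solving for k requires y, which depends on both virus abundance and host silencing. Dilution changes the signal at most twelvefold here, whereas y can differ a thousandfold, even within a species. Twelve infected bindweeds could therefore look negative in a deep library. Mallow's yield sets no detection limit for them.

It follows that k must be measured directly:

1. Run RT-PCR on every pool, including those without viral reads, using controls and primers checked against the contigs. Sequence the products.
2. Test each saved extract from every RT-PCR-positive pool.
3. Calculate positives divided by plants tested, with a binomial interval, and multiply by density. Combine farms by border area, including those negative by RT-PCR.

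Until then, the ranking is undetermined. Evidence on how often sequencing misses infection is thin, but step 1 checks it for these weeds.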